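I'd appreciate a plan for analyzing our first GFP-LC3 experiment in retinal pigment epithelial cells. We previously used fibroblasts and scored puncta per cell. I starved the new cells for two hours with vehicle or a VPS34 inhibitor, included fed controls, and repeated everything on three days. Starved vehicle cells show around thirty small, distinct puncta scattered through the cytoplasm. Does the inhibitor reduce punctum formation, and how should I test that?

Most people would begin by reusing the fibroblast count, and here that is right. Counts become misleading when protein piles into one or two large bodies that persist as they weaken, which calls for area and relative intensity instead. Your cells have around thirty separate puncta, so partial inhibition can readily register as fewer objects.

Check the detection outlines, apply identical settings throughout, and calculate mean puncta per cell for each condition on each day. Compare inhibitor with vehicle using days as replicates, with the fed controls and cell numbers shown alongside.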